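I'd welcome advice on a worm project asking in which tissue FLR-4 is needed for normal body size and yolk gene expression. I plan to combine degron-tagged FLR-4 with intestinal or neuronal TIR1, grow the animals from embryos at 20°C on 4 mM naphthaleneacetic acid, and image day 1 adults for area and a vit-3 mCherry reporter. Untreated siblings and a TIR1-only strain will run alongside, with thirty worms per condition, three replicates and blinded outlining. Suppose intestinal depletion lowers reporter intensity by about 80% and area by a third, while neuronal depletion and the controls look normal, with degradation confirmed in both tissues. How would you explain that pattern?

The detail that stands out is that auxin is present from the embryo onward, so the adult phenotype includes everything FLR-4 does during larval growth. That would matter if you were claiming a continuing requirement in adults, but your question is about which tissue needs it. Body size is largely built up over development, making continuous depletion appropriate. Both tissues were depleted on the same schedule, and even an effect arising in larvae would still originate from losing FLR-4 in the gut. Day 1 adults are also the right comparison, with adulthood counted from the final moult as usual, so slower growth alone would be a poor explanation for an 80% loss of signal.

I would therefore conclude that FLR-4 is required in the intestine for normal body size and vit-3 expression. The normal untreated siblings show that the tag and any auxin-independent degradation are tolerated, while the TIR1-only strain on auxin accounts for the compound and TIR1 itself. Confirmed degradation makes the neuronal result informative: neuronal FLR-4 can be substantially depleted without affecting either trait under these conditions.

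The pattern also makes physiological sense. The intestine transcribes the vitellogenin genes, so FLR-4 is acting in the same tissue as the reporter, although it need not regulate the promoter directly. The gut also absorbs and allocates nutrients, which offers a plausible way for a kinase there to support growth of the whole animal.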